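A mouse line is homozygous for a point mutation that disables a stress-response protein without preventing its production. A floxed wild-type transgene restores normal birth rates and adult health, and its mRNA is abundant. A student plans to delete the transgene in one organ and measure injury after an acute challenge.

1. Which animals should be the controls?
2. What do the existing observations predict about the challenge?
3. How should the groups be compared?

1. Use Cre-negative heterozygous littermates carrying the transgene, because they retain an endogenous wild-type allele.

2. They predict little. Abundant mRNA may add hardly any protein, the mutant protein can compete, and a rescue sufficient for development can fail lethally under stress.

3. Challenge heterozygous and homozygous carriers, each with and without Cre, and analyze rescued homozygotes separately as possible partial loss-of-function mutants. Transgenes differ, so accept them as controls only if signaling, injury and survival match heterozygotes throughout. An impaired control makes the pathway seem less important.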